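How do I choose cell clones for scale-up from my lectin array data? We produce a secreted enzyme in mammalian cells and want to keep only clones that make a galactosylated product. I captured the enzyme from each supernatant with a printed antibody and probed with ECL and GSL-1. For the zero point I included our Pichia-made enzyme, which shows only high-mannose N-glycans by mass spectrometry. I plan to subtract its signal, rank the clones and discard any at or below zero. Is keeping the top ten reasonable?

Keep every clone until you have tested that zero point. ECL, GSL-1 and EEL can bind yeast protein showing only high-mannose N-glycans, and the ECL and GSL-1 signals can exceed those of a galactosylated form. You could discard good clones while promoting one with a mannose-rich product.

The evidence is narrow, other labs' results are mixed, and mannose cross-reactivity is an unproven explanation. Check your own material by comparing the Pichia wells with buffer-only spots for each lectin. Then build the ranking as follows.

1. Print an antibody against an unmodified peptide epitope, and oxidize and block its glycans. If the epitope tolerates it, boil samples in 0.5% SDS for ten minutes to release associated glycoproteins, then dilute into nonionic detergent.

2. Confirm equal capture with an antibody probe. Run dilutions and compare where signal rises with input, since rankings can shift with concentration and saturation can lower signal.

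3. Most importantly, make the negative control from your mammalian enzyme. Use β1-4-galactosidase for ECL, and α-galactosidase plus α-N-acetylgalactosaminidase for GSL-1. PNGase F is an alternative if the ligands are N-linked. Include a mock digest, verify removal independently and recheck capture.

4. Set each lectin's cutoff at the mean plus three standard deviations of replicate digested wells. Investigate any control well above buffer first. A positive must exceed the cutoff and lose signal on digestion.

5. Probe every clone's product with microvirin, which is selective for Manα1-2Man, or the broader ConA or GNL. Where these bind, treat the ECL and GSL-1 signals as ambiguous.

6. Assign galactose only with galactosidase sensitivity or mass spectrometry. Loss after Endo H implicates high-mannose or hybrid glycans. Sugar competition shows that the binding site is involved but does not identify the glycan.

Digestion, competition and this cutoff are standard precautions whose performance you should confirm in your assay. Choose your ten from the clones with confirmed galactose.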